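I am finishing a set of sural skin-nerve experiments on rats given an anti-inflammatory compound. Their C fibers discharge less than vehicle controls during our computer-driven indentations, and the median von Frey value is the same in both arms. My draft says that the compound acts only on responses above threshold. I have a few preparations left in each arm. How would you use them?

Spend them on testing the word "only." Filament forces are so widely spaced that thresholds could climb by half without moving your median.

Apply an identical, continuous, feedback-controlled ramp to each fiber's most sensitive site, initially 10 mN per second for 10 seconds. Take the force at the first evoked spike as its threshold. Keep your claim only if the confidence interval between arms excludes an important shift. With few preparations, you may have to call it unresolved. Support for ramps over filaments is indirect, so collect both, without pooling them.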